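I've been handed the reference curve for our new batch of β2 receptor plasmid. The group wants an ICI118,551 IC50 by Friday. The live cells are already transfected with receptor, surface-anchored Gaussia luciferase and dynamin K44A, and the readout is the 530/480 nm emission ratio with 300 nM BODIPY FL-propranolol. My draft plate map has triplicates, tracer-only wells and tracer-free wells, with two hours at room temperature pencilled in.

Does K44A really hold surface receptor numbers steady? It blocks removal, but delivery can continue, and my ratio reflects density as well as occupancy. Low ICI118,551 doses consistently raise this signal at room temperature, producing a hump that would spoil my fit. They may bring extra receptor out, though that is unproven.

So I'll do the two hours on ice, which removes the hump, then add substrate and read before the plate warms. After background subtraction, I'll check for a reproducible rise above tracer alone before fitting, keeping every point and leaving the top unconstrained.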